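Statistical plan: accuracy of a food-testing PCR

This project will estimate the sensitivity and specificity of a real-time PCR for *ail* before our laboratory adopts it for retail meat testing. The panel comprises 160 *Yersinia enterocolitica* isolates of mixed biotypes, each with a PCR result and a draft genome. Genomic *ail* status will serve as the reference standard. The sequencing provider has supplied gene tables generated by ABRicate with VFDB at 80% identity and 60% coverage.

The reference standard must be verified before accuracy is calculated. The provider's screen can label all true *ail* carriers in this species negative, despite detecting other virulence genes. Correct PCR positives would then count as false positives, and sensitivity could be impossible to calculate.

1. An independently confirmed *Y. enterocolitica* carrier will be screened with the provider's database version and settings. Failure will disqualify the supplied negatives. A *Y. pseudotuberculosis* control is unacceptable because it can pass regardless.
2. The source species of the database gene will be recorded, since reference divergence is the suspected, though unconfirmed, cause.
3. Every genome will be annotated with Bakta, blind to PCR results. Candidates will be aligned to same-species Ail to exclude OmpX, using cutoffs that separate established carriers from non-carriers.
4. Negatives with *ystA* or virulence plasmid genes will be reviewed, and unresolved isolates will be listed separately as undetermined.

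Using these calls, sensitivity equals PCR-positive carriers divided by all carriers. Specificity equals PCR-negative non-carriers divided by all non-carriers. Both will be reported with confidence intervals, calling methods, database versions, thresholds and control results.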